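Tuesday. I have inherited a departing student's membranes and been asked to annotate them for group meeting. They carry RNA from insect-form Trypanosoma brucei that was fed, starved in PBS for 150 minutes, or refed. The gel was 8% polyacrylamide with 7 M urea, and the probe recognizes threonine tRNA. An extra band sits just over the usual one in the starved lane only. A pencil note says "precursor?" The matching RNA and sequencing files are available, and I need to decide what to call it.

I can't call it longer just because it is higher. In exactly this system, tRNA-Thr missing its three-nucleotide CCA tail runs above mature tRNA, so trimming is my leading explanation. I need evidence from the 3′ end.

I'll incubate starved RNA with ATP and CTP, with and without CCA-adding enzyme, and blot both. If the extra band is tailless, adding nucleotides should bring it down to the mature position. I'll also reprobe for leader and trailer. If those probes are negative, the band drops, and tailless reads peak during starvation, I'll label it "CCA-less".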